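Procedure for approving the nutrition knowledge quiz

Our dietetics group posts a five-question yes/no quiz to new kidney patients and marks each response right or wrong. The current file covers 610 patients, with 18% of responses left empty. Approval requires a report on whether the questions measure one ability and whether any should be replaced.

A rushed report could blame good questions for misfit created by entering each patient's likeliest response. Such entries follow rigidly from the others, so even a refitted, correct Rasch model often fails Q1, the test of item counts within score groups.

1. Estimate the model from actual responses by marginal maximum likelihood. This matters most, since it avoids an artefact that arises even when skipping is entirely random.
2. If filled entries are required, randomly assign "correct" with probability 1/(1 + exp(difficulty − ability)), only for patients with at least three responses. This retains natural scatter. Quote difficulties from step 1, because drawing can distort their spread.
3. Do not substitute patients' rounded averages. Q1 may pass while variance and reliability are inflated.
4. Retest fit on fully answered quizzes, where false rejection stays around 5% or lower. Distrust their mean ability, because less knowledgeable patients may skip more.
5. Before replacing questions, run this procedure on simulated quizzes with and without 18% deletion, both random and concentrated at low ability. Error rates are poorly established across designs and software.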